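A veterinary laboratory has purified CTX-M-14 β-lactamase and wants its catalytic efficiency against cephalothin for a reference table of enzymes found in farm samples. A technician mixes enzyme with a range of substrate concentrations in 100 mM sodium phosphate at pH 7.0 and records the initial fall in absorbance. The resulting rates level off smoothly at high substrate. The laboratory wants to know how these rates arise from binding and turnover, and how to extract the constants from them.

Measure saturation curves at several buffer concentrations from 10 to 100 mM, keeping pH constant and equalizing ionic strength with NaCl. Use I = ½Σcz², summing concentration times squared charge over all ions, including counterions. The rate law shows why one curve is insufficient.

Suppose buffer B can occupy the empty active site. Then [EB] = [E][B]/Ki, while at steady state [ES] = [E][S]/Km. Total enzyme is [E] + [EB] + [ES], and v = kcat[ES], which gives:

v = Vmax[S]/(Km(1 + [B]/Ki) + [S])

At any single [B], this is a perfect hyperbola with an inflated Km. Only changing [B] separates Km from Ki. Fit all replicated curves together, and compare this model with mixed inhibition by an extra-sum-of-squares F-test.

For CTX-M-14, phosphate has a Ki around 40 mM, so 100 mM predicts a Km about 3.5 times too high and an efficiency correspondingly too low. HEPES also inhibits it (Ki around 60 mM), so work well below that, at 10 mM or so with NaCl. Each enzyme needs its own check, since KPC-2 is far more sensitive to phosphate (Ki around 7 mM) and TEM-1 hardly responds.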